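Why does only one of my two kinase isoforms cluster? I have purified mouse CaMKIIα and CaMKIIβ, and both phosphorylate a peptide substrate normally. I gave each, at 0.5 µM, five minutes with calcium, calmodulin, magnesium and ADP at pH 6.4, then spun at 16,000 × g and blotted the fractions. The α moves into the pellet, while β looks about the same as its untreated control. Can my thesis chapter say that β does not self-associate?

Best answer: Blots like yours arise because a pellet holds only what sediments fast enough. Induced β clusters mostly stay suspended at 16,000 × g, probably being smaller or looser than α clusters, so your α result cannot validate the negative. Repeat at 100,000 × g.

1. Remove existing aggregates from the stock at 100,000 × g for 45 min at 4 °C.
2. Incubate 0.5 µM kinase for 5 min at room temperature in low-salt buffer, pH 6.4, containing 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2. Make pH 7.4 EGTA controls without calcium, calmodulin or ADP.
3. Spin equal volumes at **100,000 × g for 30 min at 4 °C**, keeping a parallel set, including α, at 16,000 × g.
4. Report pellet/(pellet + supernatant) for induced and control samples, plus their ratio.

Some free kinase will pellet, but the controls measure that. If they mostly pellet, recheck the stock and shorten the run, since these settings are not a proven optimum. Expect a real β increase, though a smaller one than for α.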